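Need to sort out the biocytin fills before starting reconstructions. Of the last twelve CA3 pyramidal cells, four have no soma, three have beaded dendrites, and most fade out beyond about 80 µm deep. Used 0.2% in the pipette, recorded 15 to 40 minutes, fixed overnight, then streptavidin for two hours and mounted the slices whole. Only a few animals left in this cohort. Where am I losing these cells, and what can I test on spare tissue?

You probably have three separate losses, and the commonest, fading with depth, can be fixed without new animals.

1. Fading at 80 µm points to poor streptavidin penetration and light scattering. Two hours is too short for whole slices. Use fluorescent streptavidin at 1:500 with 0.3 to 0.5% Triton for 48 hours at 4°C on a rocker, wash thoroughly, and clear in an index-matching medium. Mount with a spacer between two coverslips so you can image both faces.

2. Missing somata have usually left with the pipette. Withdraw slowly along its axis, watching the test pulse until an outside-out patch forms. If the soma follows, pause and let it settle before continuing.

3. Beading usually means the cell was deteriorating before fixation. Choose cells at least 50 µm deep, stop if holding current climbs, and check that the internal is about 285 to 295 mOsm with biocytin added. Fill for 15 to 20 minutes, allow another 15 to 20 in oxygenated ACSF, then fix in fresh 4% paraformaldehyde. Your 0.2% biocytin and overnight fixation are fine.

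Start with the slices you already have. Flip one and image from the other side: if previously dim processes near the middle become bright, the limit is optical. Then unmount several, clear half directly, and restain the rest for 48 hours before clearing. Improvement only after restaining implicates penetration. If branches fade with distance from the soma even near the surface, filling is the limit, so keep access below about 25 MΩ and fill longer. Abrupt endings at the surface are cut dendrites, which call for a different slicing angle.

Check your notes to see whether the beaded cells were the longest or leakiest recordings, and practise withdrawal on a colleague's leftover live slices before using the cohort. Restaining may rescue several of your intact cells, but leave the beaded ones out of the morphometry.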